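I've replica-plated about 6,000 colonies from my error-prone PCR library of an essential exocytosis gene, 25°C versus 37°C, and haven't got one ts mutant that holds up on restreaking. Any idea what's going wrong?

My best bet is that a wild-type copy of the gene is still present and masking your mutants, since most ts alleles are recessive. A well-mutagenised library of 6,000 would usually give at least a few. I would check these in order:

- Wild type may still be covering. For a plasmid shuffle, select on 5-FOA at 25°C before testing temperature, and confirm that the survivors cannot grow without uracil. Check by PCR that the chromosomal coding sequence is really gone, because a strain can carry both a correct deletion and a duplicate copy.
- The library may be mostly unmutated. Sequence about ten clones, aiming for roughly two to four amino acid changes each. If there are too few, use less template or add about 0.1 to 0.3 mM manganese chloride to a Taq reaction. For gap repair, vector alone should give under a tenth as many colonies as vector plus insert. Otherwise, recut and gel-purify it.
- The library may be overmutated. If more than about 70 to 80% of transformants die on 5-FOA at 25°C, and empty vector isn't responsible, reduce the mutagenesis. Around 20 to 50% is a useful target, while almost none suggests remaining wild type or too few mutations.
- The replicas may be too heavy. Carried-over cells hide real mutants, while uneven transfer creates false ones. Use 200 to 300 colonies per plate, print lightly onto the prewarmed 37°C plate first and the 25°C plate last, and score after one and two days. Replicating the hot plate again after a day sharpens the difference.

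Start with the 5-FOA survival count and sequencing, and run a known ts strain such as sec4-8 or sec6-4 through the same replica procedure to test your technique and incubator.

If everything checks out, rescreen the library with a 35°C plate alongside 37°C, especially if your protein binds PI(4,5)P2. An allele can fail at 35°C yet grow at 37°C, possibly because heat raises this lipid enough to offset weak binding. How often this happens is unclear, so keep colonies that fail at either temperature and retest them at 25, 30, 35 and 37°C beside wild type.

You can also try 38°C, provided wild type grows. Failing that, request a published allele, or use an auxin-inducible degron if you only need conditional loss of function.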